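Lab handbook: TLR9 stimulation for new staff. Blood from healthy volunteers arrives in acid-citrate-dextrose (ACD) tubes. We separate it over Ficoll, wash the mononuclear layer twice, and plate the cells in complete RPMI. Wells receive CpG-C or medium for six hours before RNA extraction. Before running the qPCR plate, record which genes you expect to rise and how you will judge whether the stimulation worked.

1. Confirm what is in the well, because the prediction depends on it. In ACD whole blood at six hours, oligonucleotide agonists can give mainly IL-1/NF-κB transcripts with little interferon. Labs differ on this, so pilot it if you ever move to whole blood. Our wells contain washed mononuclear cells, so the usual expectation applies.

2. Predict a type I interferon response. CpG-C activates TLR9 in plasmacytoid dendritic cells, which are recovered in the mononuclear layer and secrete IFN-α.

3. Measure IFIT1, ISG15, MX1, and RSAD2, because these genes respond to that interferon within hours. Include stable reference genes to correct for RNA input.

4. Calculate each fold change against the same volunteer's medium well, since resting expression varies between people. Record the percentage of the four genes that rose at least twofold.

5. Accept a clear rise across the set as a successful stimulation. If the genes stay flat, check viability, dose, and the CpG-C stock in the ordinary way, because this preparation should respond.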